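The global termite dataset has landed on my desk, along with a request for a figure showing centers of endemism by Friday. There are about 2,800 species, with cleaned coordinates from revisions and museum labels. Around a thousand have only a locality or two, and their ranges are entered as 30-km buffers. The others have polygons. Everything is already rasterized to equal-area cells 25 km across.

Those thousand species will decide the figure if I use standard 1/A rarity weights. Many must occur far outside their buffers, and every thoroughly collected campsite would light up as its own center. Dropping them would throw away true endemics too.

Could I raise all tiny areas to two buffers? No, they would still count eighteen times as much as a termite spread over 100,000 km², which could be their own real extent. The damping has to work at tens of thousands of square kilometers.

So I'll start with w = 1/(A + 60,000 km²), add up each cell, and call the upper 10% of land centers. Rarity still counts, since a one-site termite gets seventeen times the weight of one covering a million km².

That constant hasn't been calibrated against known ranges, so I need panels at 0, 5,000, 15,000, 30,000, 60,000 and 120,000. I'll pick the least damping that removes most buffer-sized dots but spares small centers with solid documentation. The caption will identify centers that come and go, and smoothed collecting density goes alongside.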